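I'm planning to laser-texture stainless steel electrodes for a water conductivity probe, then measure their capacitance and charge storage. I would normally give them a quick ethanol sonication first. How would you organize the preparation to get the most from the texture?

Test the cleaning first. Sonication breaks the texture of Pt-10Ir femtosecond-lased near 10 J/cm² while leaving it looking fine, but that isn't established for steel. Sonicate three electrodes and clean three matching ones with a CO₂-snow jet. Photograph identical locations by electron microscopy before cleaning, afterward, and following 45 voltammetry cycles in saline. Vanished micron-sized features mean breakage, which both treatments could cause. Move to snow if it keeps more texture, capacitance or charge storage and is comparably stable. If it doesn't, stay with your bath.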